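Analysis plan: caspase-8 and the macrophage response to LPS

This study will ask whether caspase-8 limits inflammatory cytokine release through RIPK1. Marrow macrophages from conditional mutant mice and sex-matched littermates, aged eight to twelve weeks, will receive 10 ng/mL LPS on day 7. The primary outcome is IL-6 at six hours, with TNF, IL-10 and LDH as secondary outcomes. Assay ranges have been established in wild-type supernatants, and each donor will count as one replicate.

The primary comparison will be Casp8 flox/flox LysM-Cre against Cre-negative flox/flox cells, both differentiated in 100 ng/mL recombinant M-CSF. Necroptosis will remain unblocked during growth, since rescue would bias the estimate toward zero. We will avoid flox/null marrow and L929 medium, a combination prone to failure, possibly because single-step deletion eliminates early progenitors and enriches escapers. As this explanation is unconfirmed and outcomes elsewhere are inconsistent, a pilot must first demonstrate adequate yield and deletion. Mutant cultures will enter the analysis only after PCR and immunoblot confirm caspase-8 loss.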